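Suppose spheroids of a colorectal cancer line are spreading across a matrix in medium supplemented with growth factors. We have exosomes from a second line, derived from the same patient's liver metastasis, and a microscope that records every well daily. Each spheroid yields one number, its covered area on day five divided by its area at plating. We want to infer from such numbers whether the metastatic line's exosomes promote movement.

Ordinarily we would subtract control spreading from exosome-treated spreading, yet that difference can vanish even for active exosomes. To see why, model spreading as f(g + s + x), where g represents growth factors, s the recipient's own exosomes, and x the donor's. Assume f plateaus, which is plausible but unproven.

Controls give A = f(g + s), and addition gives B = f(g + s + x). If g + s already reaches the plateau, B − A is nearly zero.

We must therefore shrink s to a fraction r of itself. This gives C = f(g + rs) and D = f(g + rs + x). Once C lies below the plateau, active exosomes make D − C positive, so this is our primary contrast.

Run all four conditions together from the outset. Shrink s with continuous GW4869, trying 10–20 µM and verifying sustained viability and reduced release per cell. Provide x as 10 µg/mL exosomal protein at plating and every 48 hours. Match DMSO, and give A and C plain liposomes. The model predicts (D − C) − (B − A) > 0, which you can check across independent experiments.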